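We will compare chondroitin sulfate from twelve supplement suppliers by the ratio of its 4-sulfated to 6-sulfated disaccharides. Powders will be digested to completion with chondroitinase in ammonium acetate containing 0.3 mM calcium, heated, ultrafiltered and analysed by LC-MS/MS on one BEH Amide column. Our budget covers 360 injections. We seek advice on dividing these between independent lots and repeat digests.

Differing moisture in the powders would normally concern me, but it cancels in a ratio. The allocation rests on a less visible assumption, that making one measurement doesn't affect the next. Where samples carry process ingredients into a reused device, additional replicates can add drift, which averaging won't remove.

Each of these digests delivers calcium to the column, because ultrafiltration doesn't retain the free ion. On limited evidence, BEH Amide soon loses resolution under such conditions, presumably owing to that calcium. Your two analytes are isomers, so overlap could inflate the smaller peak, and you might attribute column ageing to variation among lots.

Before fixing the numbers, write in an addition of EDTA to 2.5 mM between digestion and heating. State that it protects the column, so that nobody deletes it as a duplicate enzyme stop. Check that it exceeds the combined calcium and magnesium, including any from supplement fillers. Specify 30 kDa regenerated cellulose plates, because polyethersulfone and polypropylene can contribute PEG-like contaminants. Eight lots per supplier in triplicate would then use 288 injections, leaving 72 for conditioning, calibration and a recurring pool to confirm that the EDTA-treated digests keep separating.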